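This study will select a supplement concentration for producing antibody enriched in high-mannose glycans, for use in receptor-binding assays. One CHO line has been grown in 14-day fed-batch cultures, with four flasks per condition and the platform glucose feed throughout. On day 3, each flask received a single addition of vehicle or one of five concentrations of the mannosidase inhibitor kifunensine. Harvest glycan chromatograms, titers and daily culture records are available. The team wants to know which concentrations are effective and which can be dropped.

The first consideration is whether a single addition gives a fair test. It may not for sugar precursors such as galactose or L-fucose, which can show little activity over a full glucose feed and still work when substituted for a sizeable part of it. That behavior varies among laboratories and its cause is unsettled, so anyone screening sugars should check it at matched dose and timing, with and without reduced glucose.

Kifunensine, however, inhibits a processing enzyme at low concentrations. Cells do not use it as a building block, and its share of the fed sugar is irrelevant. Bolus dosing is appropriate, and the data will be analyzed as an ordinary concentration response.

1. Review residual glucose, viability and osmolality for each flask. Document any exclusions for contamination or feeding errors before examining the glycans.
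2. Integrate all chromatograms with the same settings. Calculate the high-mannose percentage as 100 times the summed high-mannose peak area divided by the total glycan peak area.
3. Calculate complex afucosylation by subtracting the high-mannose percentage from the total afucosylated percentage, before any normalization. High-mannose glycans generally lack core fucose, so their rise could otherwise be mistaken for a change in the complex glycans.
4. Estimate each concentration's difference from vehicle with a 95% confidence interval, treating the flask as the replicate and using Dunnett's adjustment for the shared control.
5. Express titer as a percentage of the vehicle mean, and plot both titer and high-mannose content against concentration.
6. Select the lowest concentration that gives the enrichment the binding assays require at an acceptable yield.
7. Verify that concentration with the same line in a pH-controlled bioreactor, since the size of the response may differ from that in flasks.

Any concentration whose interval rules out useful enrichment will be dropped. No repeat with an altered glucose feed is needed to support that decision.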